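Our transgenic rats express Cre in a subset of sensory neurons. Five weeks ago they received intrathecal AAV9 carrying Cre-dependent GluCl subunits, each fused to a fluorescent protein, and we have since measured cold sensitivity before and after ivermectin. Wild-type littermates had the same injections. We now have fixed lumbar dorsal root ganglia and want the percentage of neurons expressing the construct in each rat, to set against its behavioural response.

The natural first attempt is to count cells stained with anti-GFP. Consider, though, what produces a cell's brightness:

brightness = background + gain × amount of tag.

Each tag is attached to a membrane channel subunit, which probably accumulates far less than soluble GFP. When the second term is no larger than the scatter in background, expressing and non-expressing cells overlap. Any cutoff strict enough to exclude background then discards real positives, blurring the relationship with behaviour.

We therefore need a signal independent of protein abundance. Amplified in situ hybridisation for the tag's mRNA, such as RNAscope, supplies one.

Its background must be measured, so process matching sections with a negative-control probe and image them identically. Set T = mean + 2 SD of their neuronal intensities. Then:

fraction = neurons above T / neurons scored,

using at least 300 per rat. Transcripts can also arise without Cre, so repeat the count in the injected wild-types to measure leak.

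This counts neurons containing mRNA, without proving functional channels. The antibody concern rests on qualitative experience in mice; check it in rats by trying both stains on neighbouring sections.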